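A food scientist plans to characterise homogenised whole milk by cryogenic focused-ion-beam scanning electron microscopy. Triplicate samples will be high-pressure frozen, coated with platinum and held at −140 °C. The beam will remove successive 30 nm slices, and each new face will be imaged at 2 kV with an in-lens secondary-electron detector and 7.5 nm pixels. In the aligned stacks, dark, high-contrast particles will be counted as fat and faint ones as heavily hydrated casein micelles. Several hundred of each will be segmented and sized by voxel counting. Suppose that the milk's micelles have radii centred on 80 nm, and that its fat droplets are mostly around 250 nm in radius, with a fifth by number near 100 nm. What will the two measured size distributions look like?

Let's follow the milk through each treatment. High pressure can dissociate casein micelles, but here it acts for only milliseconds before freezing immobilises them, too briefly for substantial rearrangement. Cooling solidifies fat, but even a volume loss of roughly 10% changes radius by only about 3%. At −140 °C, sublimation is negligible, and any fine ice recrystallisation should scarcely move particle boundaries. Platinum stays on the outer surface, away from the interiors we measure.

Next come the beams. Milling damages a thin surface layer, and electrons can cause charging and radiolysis. Could that swap our two classes? It would have to erase the contrast between nearly water-free lipid and micelles that are mostly water. With fresh faces and a modest dose, blurred edges are much likelier. At 2 kV, the in-lens signal is sufficiently surface-weighted that a 200 nm fat droplet should still look dark. Its adsorbed casein adds at most a faint rim or attached particles.

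Finally, we consider slicing. An 80 nm radius micelle spans about five slices and 21 pixels across, while a 100 nm radius droplet spans about seven slices. Both can be sized by voxel counting. A one-pixel boundary error shifts micelle radius by roughly 10%, and the smallest micelles will be undercounted, but neither effect should move the main peak far.

We should therefore recover a micelle distribution centred near 80 nm and a fat distribution peaking near 250 nm, with about a fifth of droplets near 100 nm. The small droplets overlap the micelles in size but remain counted as fat, because we classify them by contrast.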